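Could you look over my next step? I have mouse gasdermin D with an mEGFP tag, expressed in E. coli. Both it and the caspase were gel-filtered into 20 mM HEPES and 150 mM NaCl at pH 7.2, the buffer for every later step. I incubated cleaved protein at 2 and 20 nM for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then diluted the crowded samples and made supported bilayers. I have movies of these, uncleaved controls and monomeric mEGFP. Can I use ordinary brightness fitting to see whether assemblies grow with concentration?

Yes, ordinary fitting suits these movies. The buffer becomes a concern when nanomolar gasdermin D meets DTT, TCEP or 2-mercaptoethanol, whether added deliberately or carried in with a stock. At 1 mM, these can sharply lower the number of bound particles, although reports vary and anyone using them should check with a matched sample that lacks them. Both your proteins went into plain HEPES and salt and stayed there, so you have no buffer to change and no reason to repeat the incubations.

1. Detect spots with the same settings in every movie, and confirm that illumination and exposure match those of the mEGFP standard.
2. Calculate spots per area and multiply by any dilution factor applied after incubation. Cleaved protein should clearly exceed its uncleaved control, showing that the particles depend on activation.
3. Measure each isolated spot in the earliest frames, before appreciable bleaching, and subtract local background. Exclude overlapping spots, which would pass for large assemblies.
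4. Obtain the single-fluorophore brightness from standard spots that bleach in one step.
5. Fit each sample's distribution with a sum of Gaussians centered at one, two, three and further multiples of that brightness. Their relative areas give the fractions of spots with each number of visible tags.
6. Correct those fractions for nonfluorescent mEGFP, since dark tags make assemblies look smaller.
7. Compare the corrected distributions across independent preparations, and report density as a separate result.

I would expect mainly dimers and trimers at 2 nM, with a shift toward larger species at 20 nM. Your liposomes supplied the anionic lipid needed for binding, and you diluted only after assembly, so you can attribute such a shift to the incubation concentration. Go ahead with the data you have.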